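# Calcein staining of skin tubercles when measuring zebrafish jaw mineralization

Bath-applied calcein stains the caps of breeding tubercles, the keratinized spikes that form discs and rows on the zebrafish lower jaw. This happens in juveniles and adults, with calcein green or blue at 100 mg/l for two hours. An outline of the whole jaw therefore includes skin fluorescence and can overestimate bone labeling, by an amount that isn't established.

The skin signal also changes. In repeatedly stained adults, individual discs or rows go dark at unpredictable times, from one day to the next, and become stainable again after 7–14 days. Caps are shed in sheets, which probably explains this cycle, though the link isn't directly shown. Weekly measurements could thus show false losses and gains in mineralization, which subtracting a baseline or prestaining image cannot correct. Expect shedding particularly after spawning, and record spawning dates.

Group comparisons need care too. Mutation of p53 or TAp63 reduces or abolishes stained tubercles in some fish, as does inhibiting Notch or caspase 3 during juvenile development. This could mimic poorer mineralization.

Tubercles appear at about four weeks, or 7.5–9 mm in length. Ordinary outlining is appropriate in larvae before they form and at sites without them, but note that male pectoral fins also carry tubercles. Whether caps stain with weaker, shorter or injected calcein, or with alizarin red, isn't established, nor is the timing of the cycle in juveniles.

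Stain a few study-age fish per group, and image from below and sideways at your bone settings. If superficial discs or rows glow, compare values with and without them, excluding them if the difference matters. If none glow, restain two weeks later; if still negative, skip masking for that age and protocol. If you cannot check, exclude them.

The first thing to try is exclusion by depth. Collect confocal stacks from the skin surface into the bone at fixed settings, and use orthogonal views to separate superficial caps from deeper bone. Set the boundary in each stack, and mask the epidermis before making any projection. Subtract background from the mean intensity of a bone region defined by anatomical landmarks.

With only widefield imaging, try exclusion by position. Map the tubercles in reflected light as well as fluorescence, because an unstained disc can light up at a later session. Freshly shed tubercles are shallow rather than spiky. Leave out every area tubercles occupy at any session, with a margin for their glow, and keep background regions outside it. Choose one anatomical region that is clear of tubercles in all groups, and measure it throughout.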